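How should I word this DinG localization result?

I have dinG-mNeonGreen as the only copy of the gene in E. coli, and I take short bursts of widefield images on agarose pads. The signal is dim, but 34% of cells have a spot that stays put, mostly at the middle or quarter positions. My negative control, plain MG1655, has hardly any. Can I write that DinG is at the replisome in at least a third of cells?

Best answer: Your negative control contains no fluorescent protein. Free fluorophore alone can produce apparently immobile spots at those positions in roughly a third of cells, so 34% is no lower bound. Express unfused mNeonGreen from dinG's own transcription and translation signals, and count again. Only a repeatable excess over that strain suggests binding, and it should disappear in non-replicating cells before you credit the replisome. Also image subunits with known copies per fork to learn how few you can detect. Not every lab sees this background, so check yours directly.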